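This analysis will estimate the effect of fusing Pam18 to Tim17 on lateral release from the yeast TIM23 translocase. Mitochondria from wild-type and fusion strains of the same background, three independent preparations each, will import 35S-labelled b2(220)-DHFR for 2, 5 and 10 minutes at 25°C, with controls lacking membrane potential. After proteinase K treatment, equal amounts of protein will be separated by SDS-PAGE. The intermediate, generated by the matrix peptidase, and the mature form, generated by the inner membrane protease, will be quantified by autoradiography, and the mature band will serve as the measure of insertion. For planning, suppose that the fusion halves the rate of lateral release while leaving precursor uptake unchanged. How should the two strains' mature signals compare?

Let's draw the path: the precursor enters, the matrix peptidase makes the intermediate, the sorting segment moves into the bilayer, and the inner membrane protease makes the mature form. Both processed forms can survive proteinase K, so with uptake unchanged, we expect slower release to shift signal from mature to intermediate.

Could the cleavage step hide that shift? Early in a sequential reaction, product scales with both rate constants, so halving release still roughly halves the mature signal. We would lose the difference if release took only seconds and nearly all the waiting was for cleavage. That is possible, but release competes with onward transport into the matrix, so slowing it can also reduce the share that ever matures. Complete masking seems the less likely outcome.

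We should also consider saturation, since the fusion can catch up as wild type exhausts its intermediate. This construct matures over minutes, so our early points should precede most of that convergence.

We therefore expect less mature protein in the fusion, approaching half of wild type at the earliest measurable times, with the gap possibly narrowing by ten minutes. Intermediate should be correspondingly higher and the summed signal similar. We should compare early slopes, treating the ratio as an approximate measure of release.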